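A listener who calls a steeply falling tone "rising" might seem unable to hear pitch movement. Yet people answer partly by how high a sound is overall, and a steep fall that starts very high attracts the wrong label.

Cell biologists face something similar in fruit flies. A protein used to block cell death can, for unknown reasons, enlarge gut stem cells, and since larger cells have more crinkled edges, they score as misshapen. In both cases, a bystander trait gets counted as the thing being measured.

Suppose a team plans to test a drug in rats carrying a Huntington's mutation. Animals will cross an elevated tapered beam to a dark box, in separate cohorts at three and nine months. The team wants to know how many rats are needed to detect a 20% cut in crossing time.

That target treats speed as coordination, although hurrying also saves seconds and would make the most hurried group look ablest. Like pitch height or cell size, it could drive the score, so a drug that steadied the rats might appear to fail.

Motor-impaired mice can indeed finish first. The N171-82Q model can descend poles faster than controls when young, despite rotarod deficits, though the direction may change with age. Evidence across laboratories is inconsistent, and rats need their own check. The team should pilot each age, recording slips alongside times, and aim for movement toward wild-type values. Group size for 80% power at a two-sided 0.05 is then about 16σ²/(fΔ)², using the pilot's standard deviation σ, genotype gap Δ and hoped-for fraction rescued f, preferably for slips.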